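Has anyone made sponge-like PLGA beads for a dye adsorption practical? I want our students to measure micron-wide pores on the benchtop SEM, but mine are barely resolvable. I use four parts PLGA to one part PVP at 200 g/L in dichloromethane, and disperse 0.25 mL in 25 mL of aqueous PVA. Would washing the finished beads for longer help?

Try doubling the polymer solution to 0.5 mL instead, since washing only empties the spaces PVP already occupies. You are at 1% oil to water, which favors submicron pores. Although it seems logical to stay under dichloromethane's solubility limit of roughly 1–1.5%, the biggest pores form a little beyond it, at 2–2.5%. By 3%, they become small or go missing. Treat those figures as provisional for your setup, and check beads from 0.375, 0.5, 0.625 and 0.75 mL injections before the class.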